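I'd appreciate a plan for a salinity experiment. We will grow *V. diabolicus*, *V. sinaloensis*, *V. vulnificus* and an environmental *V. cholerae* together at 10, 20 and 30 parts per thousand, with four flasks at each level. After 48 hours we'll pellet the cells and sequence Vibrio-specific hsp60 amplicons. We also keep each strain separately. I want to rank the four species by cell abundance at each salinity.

Most people would sort the species by read count, but that can put a minor member first. In mixed cultures, *V. vulnificus* and *V. cholerae* each get a little over twice their due when they are a tenth of the cells, while your other two species fall severalfold short. The mechanism is unresolved and the inflation varies with composition, so halving two counts won't repair the ranking.

1. Count cells from your separate stocks. Make replicated 1:1:1:1 mixtures and unequal ones resembling the outcomes you expect.
2. Give them the same extraction and PCR as the pellets.
3. Match reads to genome-derived references trimmed to the amplicon, pooling hsp60 copies by species, and compare the shares with your counts.
4. If the gap could alter ranks, try dividing each species' read share in the equal mixture by 0.25 to get its efficiency. Divide other samples' shares by these efficiencies and renormalise to one.
5. Test this on the unequal mixtures, since relative efficiencies may not hold constant.

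Rank by cells only if that test succeeds. Failing that, present read shares, with *V. vulnificus* and *V. cholerae* flagged as potentially too high.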